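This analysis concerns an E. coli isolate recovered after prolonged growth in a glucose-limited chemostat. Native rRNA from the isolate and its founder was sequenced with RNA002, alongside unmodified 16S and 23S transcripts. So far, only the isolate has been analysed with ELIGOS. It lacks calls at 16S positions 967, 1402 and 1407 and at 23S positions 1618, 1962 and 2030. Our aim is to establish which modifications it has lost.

We will first run the founder through the identical pipeline, because a missing call is informative only where wild type gives one. Five of these sites normally escape detection, including m6A1618, so reporting six losses would overstate the evidence. The chemically identical m6A2030 is normally seen, making reduced RlmJ methylation our working hypothesis. Other groups' results are mixed, so the analyst must verify this pattern in the founder.

Calling will start at an error odds ratio of at least 2.5 against the transcript and an adjusted P of at most 0.00001, tuned on known founder sites. We will inspect five flanking nucleotides on each side.

Sites with poor coverage or no founder call will be labelled undetermined and left for mass spectrometry. For the remainder, error rates at transcript, intermediate or founder level will suggest loss, partial modification or a threshold artefact, respectively.

If A2030 holds up, we will sequence rlmJ and its promoter and confirm by SELECT, using knockout and complemented controls.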